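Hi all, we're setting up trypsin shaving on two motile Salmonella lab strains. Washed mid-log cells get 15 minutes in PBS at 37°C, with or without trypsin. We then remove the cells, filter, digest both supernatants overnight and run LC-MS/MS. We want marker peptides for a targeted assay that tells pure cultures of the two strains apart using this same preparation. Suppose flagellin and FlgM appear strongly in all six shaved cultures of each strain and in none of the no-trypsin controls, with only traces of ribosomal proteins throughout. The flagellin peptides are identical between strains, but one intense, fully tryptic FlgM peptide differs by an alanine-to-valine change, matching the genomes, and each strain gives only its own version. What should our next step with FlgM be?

You have an intense, fully tryptic peptide that differs between strains, agrees with their genomes, and appears in all six shaved cultures of each. The flagellin peptides are identical, so FlgM is the one that can distinguish them.

Its presence needs a little thought, because FlgM is a cytoplasmic regulator that motile cells export through the flagellum. Washing and warming in PBS could stress cells and spill their contents, but the scant ribosomal protein argues against substantial lysis. Ordinary secretion alone would also be expected to put FlgM in the controls, since both supernatants are digested overnight.

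So trypsin may be doing more than clipping exposed protein. It could disturb flagella and encourage export, or cut released FlgM into peptides that pass through a filter which would otherwise adsorb the intact protein. These possibilities would matter if you were claiming that FlgM sits on the surface. Your assay, though, will use this same preparation, and none of those routes changes which version a strain encodes.

Could the chemistry imitate the difference? Alanine to valine adds about 28 daltons, and so can formylation from formic acid. However, a handling artifact would hardly follow the genomes perfectly, with each strain giving only its own version. The substitution leaves the trypsin cleavage sites intact, and although the two peptides may ionize differently, you only need to identify which is present. FlgM output can vary with growth state, but you are holding that at mid-log.

Take the FlgM peptide pair straight into targeted assay development, keeping the preparation unchanged and monitoring fragments that span the substitution. Add heavy-labeled versions of both peptides to confirm identity, and test the finished assay on fresh, blinded cultures, treating absence of both as a failed sample. I am confident this is the right next step for these two strains, and you do not need to settle how FlgM reaches the supernatant first.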